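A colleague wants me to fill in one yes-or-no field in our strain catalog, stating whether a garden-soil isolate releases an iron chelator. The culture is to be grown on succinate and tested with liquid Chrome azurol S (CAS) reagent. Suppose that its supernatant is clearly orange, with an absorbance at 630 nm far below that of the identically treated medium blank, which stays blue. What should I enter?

I would worry about using just succinate if I were ranking strains or facing a weak or negative result, because one carbon source can disguise a strong producer. That would call for parallel glucose and succinate cultures.

Here, though, I only need to know whether a chelator is released, and the signal is already clear. The blue blank shows that the medium isn't responsible. A higher titer on another substrate would leave my answer unchanged. I'll calculate (blank − sample)/blank as usual, note the growth conditions, and enter yes without growing anything further.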